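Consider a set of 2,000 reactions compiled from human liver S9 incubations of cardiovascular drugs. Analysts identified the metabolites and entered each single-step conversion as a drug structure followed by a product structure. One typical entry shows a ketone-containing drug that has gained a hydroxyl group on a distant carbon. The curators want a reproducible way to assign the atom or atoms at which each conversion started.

The real reaction consumes drug and oxygen, but only the drug is entered. The product consequently has one oxygen without a recorded origin. Leaving it unmatched implies one new carbon–oxygen bond. Matching it to the ketone oxygen implies additional changes at a carbonyl that never reacted.

It follows that the labels depend on the mapper. Maximum common substructure (MCS) alignment preserves the shared framework and leaves the addition over. RXNMapper can make the second assignment, which probably explains an exact-match deficit approaching twenty points. Learned mapping need not fail this way, as LocalMapper roughly equals MCS.

The faulty label still contains the true site, so overlap cannot expose it. Support for the ranking is limited, so verify it by tabulating exact, partial and neighbour-only matches against manual labels and examining partial matches for reassigned atoms.

Starting from MCS, standardise charges and tautomers, count heavy atoms and test containment. Three cases result.

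1. The product is larger and contains the drug. Something was attached, so label atoms with a new neighbour, using the carboxyl carbon for carnitine. Glutathione can alter bond orders, so identify it beforehand and label its sulfur's attachment point.
2. The product is smaller and lies within the drug. Something left, so label the departing carbon at the cut or, if a heteroatom left, its retained neighbour. Hydrolysed esters take their carbonyl carbon, or their phosphorus or sulfur if inorganic.
3. Everything else is complex and most needs review. Label the halogen-bearing carbon for oxidative dehalogenation, and hydrogen or charge changes for identical skeletons. Otherwise, relax the MCS and label altered environments, choosing both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis.

Symmetric atoms are indistinguishable, so include them, and log each rule applied. Audit n = 1.96²p(1−p)/e² random entries, about 140 for accuracy p = 0.9 and margin e = 0.05. This reasoning does not cover multiple steps, simultaneous transformations, chiral inversions or balanced synthetic reactions.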